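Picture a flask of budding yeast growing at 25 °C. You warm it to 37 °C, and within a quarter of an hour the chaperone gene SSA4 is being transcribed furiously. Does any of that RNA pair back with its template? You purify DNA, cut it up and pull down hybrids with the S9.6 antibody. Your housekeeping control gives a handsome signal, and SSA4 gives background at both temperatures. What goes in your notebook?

If you write "no R-loops," you may be describing your tube and misdescribing the cell. This assay, DRIP, counts the survivors of extraction. Hybrids at suddenly activated genes can go missing, probably through instability, while those at your control survive. So we crosslink a hybrid-binding protein, RNase H1, where it sits. We call that R-ChIP.

Take one strain with tet-off FLAG-tagged yeast RNase H1 and one with empty vector. Withdraw their 5 µg/mL doxycycline 16 hours before harvest. At OD600 0.5, leave some of each at 25 °C. The remainder gets an equal volume of 49 °C medium and 15 minutes at 37 °C.

Now comes the part to remember: fix before you spin. Twenty OD units receive 1% formaldehyde with 100 mM potassium phosphate, pH 7.5, for ten minutes at their own temperature. Stop with 0.27 M glycine, wash cold and freeze.

Break the cells with beads in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. Sonicate, clear for five minutes at 2,500 × g, and keep 2% as input. The rest meets 25 µL anti-FLAG agarose overnight at 4 °C.

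Give two washes each of lysis buffer, lysis buffer plus 360 mM NaCl, and 250 mM LiCl buffer, then one of TE. Elute for ten minutes at 65 °C in TE with 1% SDS. Add proteinase K and 250 mM NaCl, allow an hour at 42 °C and half an hour at 65 °C, and purify for qPCR. Percent input is about 2 × 2^(Ct_input − Ct_IP).

Heated SSA4 must beat unheated SSA4, intergenic DNA and the heated empty-vector sample. Don't normalize to housekeeping genes, which heat may repress.

Finally, binding is indirect evidence, and we don't know how widely this advantage holds. Ask whether a linked phenotype increases in a THO mutant and fades with RNase H1 overexpression.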